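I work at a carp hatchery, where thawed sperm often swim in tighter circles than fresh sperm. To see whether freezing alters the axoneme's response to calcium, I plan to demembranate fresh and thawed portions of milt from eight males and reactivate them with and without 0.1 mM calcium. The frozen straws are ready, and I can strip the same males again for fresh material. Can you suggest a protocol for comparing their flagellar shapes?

The customary route is to borrow a millimolar ATP recipe, confirm it in EGTA and add calcium, but that confirmation does not cover the calcium tubes. In zebrafish, a relative of carp, increasing ATP hastens the beat while reducing reactivation, and at pCa 4 as little as 150–200 µM can prevent it. You might mistake such a loss for freezing damage. Carp may well tolerate far more, as the evidence covers just one species and buffer, so check directly.

Using fresh milt, test 50, 100, 150 and 200 µM ATP, plus 1 mM, in both 0.1 mM CaCl₂ and 0.1 mM EGTA. Add 50 µM ADP to each to narrow the spread of frequencies. Rank the concentrations by the proportion beating steadily in calcium, regardless of speed. Confirm that thawed sperm reactivate at the best one, then use it everywhere.

For each head-attached cell, plot tangent angle against distance along the flagellum, pooling at least five frames through a cycle. Compare the fitted slope's magnitude between treatments, and give the proportion beating for each.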